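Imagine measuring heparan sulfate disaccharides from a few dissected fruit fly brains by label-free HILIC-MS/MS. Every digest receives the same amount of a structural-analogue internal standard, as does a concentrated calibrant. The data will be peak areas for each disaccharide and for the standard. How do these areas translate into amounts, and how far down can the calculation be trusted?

Write an analyte's area as A = kn + bS + c. Here n is its amount, k its response, S the spike amount, b any contribution per unit spike, and c the system background. The standard's area is qS, so the ratio is

R = kn/(qS) + R₀, where R₀ = (bS + c)/(qS).

Simple normalisation assumes that R₀ is negligible. Otherwise, R₀ dominates as n falls, and subtracting it leaves its noise.

In spiked mixtures of pure disaccharides, ΔUA,2S-GlcNAc,6S can become unmeasurable before even the trisulfated species. A nonzero b is the likely but unproven explanation. For fly digests this is a risk, so measure the terms.

Before concentrated standards, inject solvent to estimate c and the working spike alone to estimate bS + c, in every channel. Follow with 0.025 pmol of each disaccharide, spiked and unspiked, to test whether spiking lowers k. Use triplicates if possible.

If bS is appreciable, first try less spike or another lot. If c is, investigate carry-over or contamination. Set reporting limits from replicate spiked blanks, and use simple ratios only where both sample and calibrant lie far above R₀.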